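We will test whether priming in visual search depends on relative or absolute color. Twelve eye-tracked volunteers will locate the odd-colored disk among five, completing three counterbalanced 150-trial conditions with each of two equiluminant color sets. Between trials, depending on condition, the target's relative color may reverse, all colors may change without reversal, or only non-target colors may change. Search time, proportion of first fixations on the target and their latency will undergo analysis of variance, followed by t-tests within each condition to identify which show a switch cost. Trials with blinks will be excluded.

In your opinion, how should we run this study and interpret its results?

The easiest way for this study to reach a wrong answer, despite good calibration and counterbalancing, would be to find a significant cost in one condition, none in another, and call that a difference. With twelve people, a paired test crosses the threshold at an observed effect of about 0.64 standard deviations of the individual costs, so two similar, moderate costs could readily fall on opposite sides. That matters if the effects are marginal. Priming in odd-color search is usually substantial, however, and the accounts predict different patterns, so I would expect a clear separation. Your analysis of variance can test it directly through the interaction between condition and switch versus repeat.

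The other route is a reversal that also changes the target's own color, as when target and non-targets swap. Both accounts predict a cost there. Your all-colors-change condition would still help separate them, but the cleanest reversal keeps the target fixed, for example orange among yellow followed by orange among red. Compare switches with repeats of the same display, so that differences in display difficulty cancel.

I would run the study essentially as planned, with switches and repeats randomly mixed and first-fixation accuracy as the primary measure. Use latency to check that lower accuracy does not come from earlier saccades, and search time as supporting evidence. Follow the interaction with paired comparisons of each person's reversal cost against their other two costs, and report the within-condition tests with confidence intervals.

A reversal cost that exceeds both others, with those near zero, supports relative color priming and is the result I consider likeliest. A cost that follows changes in the target's own color, even when the relation holds, supports absolute priming. A cost when only non-targets change points to an additional effect of context. Describe any cost as negligible only if its interval is narrow enough to show that.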